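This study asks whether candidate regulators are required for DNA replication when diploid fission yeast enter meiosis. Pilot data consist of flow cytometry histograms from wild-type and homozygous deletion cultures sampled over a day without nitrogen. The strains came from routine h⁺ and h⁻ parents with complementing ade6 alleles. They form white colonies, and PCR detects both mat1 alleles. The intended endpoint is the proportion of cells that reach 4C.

**Strains.** Final comparisons will use rebuilt diploids. Cultures like those in the pilot include cells expressing a single mating type, which should remain at 2C, and mating cells, which enlarge the upper peaks. Neither colony color nor bulk PCR excludes this mixture. Both new prototrophic parents will carry the switching-defective H1Δ17 mutation, one with natMX beside mat1-P and the other with hphMX beside mat1-M. Each will carry the candidate deletion under a third marker. Only fresh colonies resistant to both mat1-linked selections will be used.

**Quality checks.** Because switching is only the inferred cause, we will verify uniformity with distinct fluorescent reporters driven by the map3 and mam1 promoters. Starved cells should lie mostly on the two-color diagonal, and wild type should sporulate within 24 hours without conjugating.

**Analysis.** We will exclude clumps, expecting to keep roughly 70–95% of cells, and compare 4C fractions against mei3Δ for arrest and mei4Δ for replication without spores. Microscopy will distinguish meiosis from septation. Any conventional diploid we cannot replace will receive the reporters, and only its small, double-positive cells will be scored.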